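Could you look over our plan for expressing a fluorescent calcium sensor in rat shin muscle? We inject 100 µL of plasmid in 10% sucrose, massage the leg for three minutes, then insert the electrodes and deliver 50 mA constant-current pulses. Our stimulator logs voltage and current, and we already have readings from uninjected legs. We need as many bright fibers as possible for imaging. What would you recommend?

Pulse the moment the injection ends, with the stimulator already armed, and skip the massage. Sucrose strengthens a constant-current field only while it keeps conductance low. In mouse muscle, nearly half that drop disappears within a minute and all of it by five, even with a large bolus. A minute's wait can halve expression.

Allow about twice your uninjected voltage, and check that conductance, G = I/V, falls below baseline during the pulse. The mouse evidence is limited and rats may differ, so compare conductance and brightness after zero, one and five minutes in separate muscles.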